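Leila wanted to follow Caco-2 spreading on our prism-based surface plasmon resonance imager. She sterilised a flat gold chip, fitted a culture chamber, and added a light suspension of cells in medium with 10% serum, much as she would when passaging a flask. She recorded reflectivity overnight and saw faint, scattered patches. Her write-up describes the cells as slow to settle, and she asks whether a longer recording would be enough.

Change the surface and seeding before extending the run. Like a nanocup sensor, this instrument detects only material near the gold, so a few loosely attached cells barely register. Polyethyleneimine (PEI) generally anchors Caco-2 better than serum alone, poly-L-lysine or collagen IV. Apply 100 µg/mL for two hours at 37°C, wash twice with sterile water to remove toxic free polymer, and take the baseline in medium. Seed the area equivalent of 20,000 cells per 96-well, since half that gives sparse signals. Results differ among labs, so run a bare chip for comparison.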